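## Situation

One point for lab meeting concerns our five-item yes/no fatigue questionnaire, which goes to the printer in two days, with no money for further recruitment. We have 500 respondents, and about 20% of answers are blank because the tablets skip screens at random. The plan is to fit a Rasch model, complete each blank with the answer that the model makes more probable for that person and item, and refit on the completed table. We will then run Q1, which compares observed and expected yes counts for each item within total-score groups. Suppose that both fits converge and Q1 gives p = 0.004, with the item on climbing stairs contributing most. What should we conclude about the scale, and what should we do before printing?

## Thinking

A small p value could mean that the stairs item measures something besides fatigue, such as knee trouble. Before accepting that, consider whether a perfect Rasch scale could give you the same result.

Selective nonresponse could distort the fit if people without stairs left that item blank, but your tablets skip at random, so that explanation goes. Both fits converged, so numerical failure is unlikely too.

Filling the blanks is another matter. Among people with a 70% chance of saying yes, the model expects 30% to say no, yet your rule gives every one of them a yes. A fifth of the table thus becomes more orderly than the model allows. Those answers also enter the total scores that define the groups, and Q1 counts them as real observations. Refitting can spread out the item difficulties, but need not absorb the distortion. Although answers supplied by the model sound as though they should improve fit, they can produce a rejection.

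Nor does the prominence of stairs distinguish the explanations. If that item is especially easy or hard to endorse, nearly all its blanks may receive the same answer, and some item must contribute most in any case. I am confident that the p value lacks its usual meaning, though I cannot tell whether the item is sound.

You already have the data to do better. Rasch estimation accommodates randomly missing answers, so about 2,000 real responses are usable. Only about 164 people will have answered all five items, which would make a valid but weaker test, while roughly another 205 will have answered four.

Conclude nothing against the scale from this result. Today, refit the original table by conditional maximum likelihood with blanks left blank, and compare observed and expected counts within groups sharing the same answered items and score. Because some groups will be small, calibrate that statistic against simulated Rasch datasets with the same blanks, refitting each. Print all five items unless that analysis shows substantial misfit in the answers people actually gave.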